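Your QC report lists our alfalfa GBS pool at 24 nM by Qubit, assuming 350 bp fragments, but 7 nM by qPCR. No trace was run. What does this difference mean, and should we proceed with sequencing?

Hold sequencing until the pool has had a trace. The gap most likely means that only about 30% of the DNA is amplifiable library, since Qubit measures all double-stranded DNA while qPCR needs both adapters. Longer fragments could contribute, but are unlikely to explain a 3.4-fold difference alone. A dilution error or qPCR inhibition is also possible.

Run a TapeStation or Bioanalyzer trace, repeat the qPCR in triplicate at fresh 1:10,000 and 1:100,000 dilutions, and recalculate both concentrations using the measured size.

If the trace is clean and the dilutions agree, load by the qPCR value, as 7 nM is enough for most runs. If there is dimer near 130 bp, do a 0.8x bead cleanup and requantify first.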